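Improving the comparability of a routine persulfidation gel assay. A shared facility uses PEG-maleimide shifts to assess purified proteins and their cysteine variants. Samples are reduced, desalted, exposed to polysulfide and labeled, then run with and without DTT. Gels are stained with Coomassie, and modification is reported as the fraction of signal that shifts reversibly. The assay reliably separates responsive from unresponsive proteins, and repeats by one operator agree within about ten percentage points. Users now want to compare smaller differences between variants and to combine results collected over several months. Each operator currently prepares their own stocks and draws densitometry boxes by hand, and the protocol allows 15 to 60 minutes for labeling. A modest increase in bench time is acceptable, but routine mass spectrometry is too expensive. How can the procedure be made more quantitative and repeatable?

Start by fixing the labeling conditions, stocks and densitometry. Use one labeling time, for example 30 minutes at 25 °C and pH 7.0 with 2 mM PEG-maleimide, after confirming that this reaches a plateau. Fix the protein concentration, polysulfide dose, exposure and desalting-to-labeling interval too, because persulfides decay. Share single-use PEG-maleimide aliquots in dry DMSO, and make polysulfide fresh from one lot, checking its UV absorbance at fixed pH. Labeling in 1% SDS reduces accessibility differences between variants.

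Load within Coomassie's linear range, standardize staining, and analyze whole-lane profiles with one script and background rule. Calculate the shifted fraction within each lane, then subtract the fraction remaining with DTT. PEG can alter staining, so treat this as a relative measure.

For each variant, also run a polysulfide-treated aliquot without label, reductant or boiling. Polysulfide can link subunits through bridges that may break during labeling and then score as persulfide, so equal shifts can hide different products. Report dimer as a fraction of dimer plus monomer in that lane, and where it is substantial, call the shift a DTT-reversible adduct.

Process a frozen aliquot of one reference protein with every batch, chart its results, and repeat runs outside preset limits. Include untreated protein, which should shift almost completely and resist DTT. Overlap old and new reagent lots.

Compare variants alongside wild type in at least three independent reactions on different days, using a roughly half-maximal dose, since saturation hides differences. Pool the within-day differences across months.

Finally, have each operator run the same samples on three days to establish what you can resolve. With a standard deviation of three points, detecting a five-point difference takes about seven replicates per variant.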